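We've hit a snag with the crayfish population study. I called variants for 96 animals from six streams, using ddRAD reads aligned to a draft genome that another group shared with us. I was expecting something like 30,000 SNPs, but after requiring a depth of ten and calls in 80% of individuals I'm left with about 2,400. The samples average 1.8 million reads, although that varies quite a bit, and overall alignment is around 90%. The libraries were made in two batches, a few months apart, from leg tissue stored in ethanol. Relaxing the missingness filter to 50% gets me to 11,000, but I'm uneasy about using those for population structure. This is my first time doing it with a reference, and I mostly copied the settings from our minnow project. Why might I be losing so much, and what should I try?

Most likely your reads are spread too thinly, since crayfish genomes are usually much larger than minnows', and weak samples then push sites below 80%. Mismatched size selection between batches is next, followed by degraded DNA.

Plot each animal's missingness against read count, coloured by batch. If it tracks reads, drop animals missing over half their calls at the relaxed setting, then refilter the raw VCF at depth five or six, genotype quality 20 and 80% presence. If batches recover different loci, keep those called in 80% of each. If neither fits, check the poor samples' DNA on a gel.

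If many reads have mapping quality zero, the draft may contain both haplotypes, so reads align twice and get discarded. Check its BUSCO duplication and, if high, try a purged version or de novo Stacks.

Should depth remain low, use ANGSD genotype likelihoods or resequence. Your 2,400 SNPs may well suffice for structure, though. Keep one per locus and check that a PCA doesn't separate batches.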